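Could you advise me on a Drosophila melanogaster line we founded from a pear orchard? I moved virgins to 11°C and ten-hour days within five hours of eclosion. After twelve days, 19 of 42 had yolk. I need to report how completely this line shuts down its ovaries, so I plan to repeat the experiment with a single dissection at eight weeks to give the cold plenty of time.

Dissect at 0, 1, 2, 3, 4, 6 and 9 weeks, or at three weeks if you can manage only one date. Deep arrest is temporary. Expect yolk in roughly half at one to two weeks, few near three, and about half again by six to nine despite continued cold. Both your dates could therefore miss it. Use four independent vials of ten per date, counting females with any chamber at stage 8 or beyond. These timings rest on limited evidence, so locate your line's own minimum and report it with the whole curve.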